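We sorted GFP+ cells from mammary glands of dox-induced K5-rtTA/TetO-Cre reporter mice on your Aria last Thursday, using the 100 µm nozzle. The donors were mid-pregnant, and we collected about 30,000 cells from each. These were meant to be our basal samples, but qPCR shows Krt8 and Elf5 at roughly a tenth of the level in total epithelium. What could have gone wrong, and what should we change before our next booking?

The likeliest cause is luminal cells riding along with GFP+ basal cells as doublets, which are common in pregnant glands. Roughly 10% contamination would explain your result. Free RNA from damaged luminal cells or true luminal labeling could also contribute.

Next time, finish the digest with brief trypsin, then dispase and DNase, filter at 40 µm, and resuspend with 2% serum and 1 to 2 mM EDTA. Add a viability dye, CD45/CD31/Ter119, EpCAM and CD49f. Keep the nozzle, gate singlets on both scatter widths, and sort GFP+ EpCAM-low CD49f-high cells in purity mode.

Reanalyze an aliquot and stain a cytospin for K5 and K8. Attached GFP-negative luminal cells indicate doublets, while clean basal singlets suggest free RNA, so wash before lysis. Single GFP+ K8+ cells call for checking sections and no-dox controls at the same stage of pregnancy. K14-rtTA/TetO-Cre can label luminal cells without dox during pregnancy even when virgins look clean, though your K5 driver may not share that leak.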